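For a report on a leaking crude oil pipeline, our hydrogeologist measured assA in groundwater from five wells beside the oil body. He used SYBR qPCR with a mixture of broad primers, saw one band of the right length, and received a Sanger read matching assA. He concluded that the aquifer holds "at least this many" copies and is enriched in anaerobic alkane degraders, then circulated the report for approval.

Withhold approval until he has assayed uncontaminated wells nearby and deep-sequenced products from high, low and clean wells. Broad primers may copy unrelated DNA, all of which lights up with SYBR. A gel shows only length and Sanger shows only the dominant signal, so most sequence types in his product could still be something else. As a sensitivity check, he should scale each count by the share of reads confirmed as assA and see whether the oily wells still exceed background. For now, replace "at least" with "apparent copies, potentially overestimated".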